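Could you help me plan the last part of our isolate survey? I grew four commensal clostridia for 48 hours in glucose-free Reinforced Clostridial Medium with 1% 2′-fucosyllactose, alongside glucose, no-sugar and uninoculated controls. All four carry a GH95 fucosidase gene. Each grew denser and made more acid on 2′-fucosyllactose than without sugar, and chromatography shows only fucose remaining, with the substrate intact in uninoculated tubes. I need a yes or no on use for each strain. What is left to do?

You can write these up now. A second medium, such as yeast-Casitone, is needed when a strain looks negative, because the basal medium can conceal use despite good growth on glucose. That is also when you would check whether GH95 is secreted or paired with a fucosyllactose transporter. Your strains, however, removed the substrate while making extra biomass and acid, so their use is already visible. Score all four as users, name the medium and incubation time, and report the extent of loss. Mention that the leftover fucose is compatible with use of the lactose portion.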